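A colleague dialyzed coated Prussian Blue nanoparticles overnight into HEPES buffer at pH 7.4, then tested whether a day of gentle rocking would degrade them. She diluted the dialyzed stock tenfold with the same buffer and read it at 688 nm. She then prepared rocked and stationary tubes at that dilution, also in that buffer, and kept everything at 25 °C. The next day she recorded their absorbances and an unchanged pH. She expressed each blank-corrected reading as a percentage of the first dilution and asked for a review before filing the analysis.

Her reference is appropriate, and the calculation can stand.

The thing to check in any Prussian Blue stability assay is whether the reference and the samples were at different pH values. Particles taken from mildly acidic water to pH 7.4 show an almost instant blue shift and a peak about one fifth lower. The effect reverses with acid and is not decomposition. When a protocol includes that transfer, a water reference exaggerates the loss, and each sample must be compared with its own reading taken just after mixing into buffer.

Here, dialysis had brought the stock into HEPES at pH 7.4 before any measurement was made. The spectrum had already adjusted, and the reference and test tubes began in the same state. An ordinary dilution of the stock is therefore a valid starting value.

She can finish in the usual way:

1. Keep the HEPES blank subtraction for the reference and all final readings.
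2. Keep 688 nm for every value. The dilutions are equal, so no concentration factor is needed.
3. Calculate 100 × final absorbance / reference absorbance for each tube.
4. Report the mean and spread for the rocked and stationary groups. The difference between them estimates the effect of rocking, while the stationary group shows the change from a day in buffer alone.
5. Record the steady pH and temperature, and note any haze or deposit, since aggregation can change a reading without dissolving the particles.

She should not add an allowance for a pH effect, because it would inflate the amount remaining. There is also no reason to repeat the experiment.

The report should say that absorbance stands in for intact material and that 100% means the suspension after dialysis. Any loss during dialysis lies outside this measurement, which still answers her question about rocking.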